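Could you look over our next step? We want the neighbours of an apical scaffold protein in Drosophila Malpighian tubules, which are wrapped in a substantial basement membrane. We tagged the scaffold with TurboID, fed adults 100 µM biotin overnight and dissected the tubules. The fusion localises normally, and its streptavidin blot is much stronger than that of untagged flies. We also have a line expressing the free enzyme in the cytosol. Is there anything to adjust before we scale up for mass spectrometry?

Your signal arises when TurboID uses ATP to activate biotin, which then attaches to lysines on neighbouring proteins. No radicals are involved, and that settles whether the basement membrane needs special attention.

Matrix becomes a concern with HRP and, presumably, APEX2. Those peroxidases can make enough radicals to label it micrometres from the bait, so their substrate or reaction time has to be cut until biotin and bait coincide. You are using a ligase, so that adjustment is unnecessary and you can follow the usual workflow.

1. Keep your present feeding conditions, and take the routine image of bait and biotin.
2. Collect at least three independent batches each of bait, cytosolic enzyme and untagged flies, matched for age and feeding time.
3. Lyse the tubules under denaturing conditions, capture on streptavidin and wash stringently.
4. Rank proteins by enrichment over both controls, correcting for multiple testing. Untagged flies account for endogenous biotinylation and bead binding, while the free enzyme accounts for general cytosolic labelling.
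5. Confirm leading candidates by localisation.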